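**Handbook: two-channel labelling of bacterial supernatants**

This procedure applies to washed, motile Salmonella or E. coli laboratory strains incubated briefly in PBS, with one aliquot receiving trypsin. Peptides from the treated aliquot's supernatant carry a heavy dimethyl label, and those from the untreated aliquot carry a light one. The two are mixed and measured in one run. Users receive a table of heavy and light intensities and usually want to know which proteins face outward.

Most people first sort by heavy-to-light ratio and call the top entries surface proteins, expecting secreted ones to sit near one. However, soluble exported proteins such as FlgM can be heavy-only, because protease treatment may change their release or recovery. Labelling happens too late to correct that.

1. Digest both cell-free supernatants with fresh trypsin for about 20 hours before labelling. This makes unequal digestion an unlikely explanation, although the light channel may stay empty.
2. Annotate proteins as surface-anchored, secreted or cytoplasmic before sorting ratios. The ratio alone cannot separate these groups, so this step matters most.
3. Report heavy-only secreted proteins as showing protease-dependent recovery. Give no ratio when the light signal is undetected, because the denominator is unknown.
4. Compare those proteins with ribosomal proteins and elongation factor Tu in each channel, since lysis also releases soluble material.
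5. Confirm the pattern in a fresh culture with the labels swapped. The supporting evidence is sparse, concerns identifications in Salmonella, and extends to E. coli only by inference.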